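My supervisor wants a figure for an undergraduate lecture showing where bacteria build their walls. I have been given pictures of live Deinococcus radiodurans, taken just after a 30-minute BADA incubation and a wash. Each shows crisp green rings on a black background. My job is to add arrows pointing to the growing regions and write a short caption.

Arrows on the rings alone would mislead the class. Under these conditions BADA marks this organism's outer wall, while septa grow essentially unlabeled, so one ring may enclose two sisters. I will repeat the pulse with 15 µM Nile Red for the final 15 minutes to reveal septal membranes. Since evidence for the pattern is limited, I will check both channels. Then I will photograph the same stage after one dye-free doubling. If the label stays put, my arrows belong on whichever stretches lengthened, whether green periphery, red-only former septum, or both.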